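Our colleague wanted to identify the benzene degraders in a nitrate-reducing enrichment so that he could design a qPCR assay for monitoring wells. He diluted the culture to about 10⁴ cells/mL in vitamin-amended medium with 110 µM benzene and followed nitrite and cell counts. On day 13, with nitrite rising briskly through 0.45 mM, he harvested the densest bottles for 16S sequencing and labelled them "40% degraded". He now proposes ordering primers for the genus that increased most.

Early growth and nitrite in a heavily diluted enrichment can come almost entirely from organisms that do not degrade benzene. They apparently use additives such as vitamins first, and can produce several tenths of a millimolar nitrite that way. His bottles had probably consumed little or no benzene, so the assay could end up monitoring a bystander. The primers should wait until he has done the following.

1. Relabel the existing samples as nitrate-reducing cultures with benzene loss unmeasured. They may be useful as an early baseline.

2. Repeat the incubation with many replicates, measuring benzene by gas chromatography. This is the most important change. Include uninoculated, benzene-free and vitamin-free controls, however dilute the additives seem.

3. Measure nitrate and nitrite in those same bottles. Plot nitrite against nitrate consumed to find where the slope falls below one, then plot benzene against nitrite to confirm that loss starts there. The transition has no universal concentration. He should not convert the later nitrite either, since the theoretical yield can understate consumption severalfold even after background subtraction.

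4. Harvest bottles before, during and near the end of measured benzene loss, and group them by those stages. Bottles of equal age can range from untouched to depleted.

5. Correct the 16S fractions for gene copy number and multiply them by total cell counts. Look for taxa whose absolute numbers rise as benzene falls, but not in benzene-free bottles. Peptococcaceae are plausible candidates, though his culture may differ. Total density alone cannot identify a degrading bottle.

6. Check the electron balance. Assuming denitrification, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Compare the excess over benzene-free controls with 30 per benzene lost, allowing for biomass.

The case for vitamins as the early donors rests on timing, and his controls will help test it. Whatever the donor, the primers should target the population that tracks benzene loss.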